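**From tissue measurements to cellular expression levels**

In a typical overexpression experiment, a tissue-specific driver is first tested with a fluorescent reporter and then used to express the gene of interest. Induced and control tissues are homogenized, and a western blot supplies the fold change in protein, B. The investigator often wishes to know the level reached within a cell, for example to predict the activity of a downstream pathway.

This conversion depends chiefly on how many cells share the added protein. Homogenization erases that information, and a reporter cannot restore it, since two products of one driver may differ in synthesis and degradation. A uniform reporter can therefore coexist with a protein detectable in few cells. The frequency of this behavior is not established, and each construct needs its own check.

Immunostain the protein of interest in induced and control tissue prepared under the blot conditions. Identify cells with an independent nuclear dye and measure their unsaturated signals above background. Where the population shifts as a whole, B is a fair per-cell estimate. Where it does not, set a threshold from the controls and determine each animal's responding fraction, f. The responders' mean fold change is

R = 1 + (B − 1)/f.

Thus a doubling in bulk, confined to a tenth of the cells, represents an elevenfold level in those cells. The equation assumes similar sizes and baselines, with nonresponders unchanged. Assess uncertainty by resampling replicates and varying the threshold, and predict pathway activity for each population before averaging.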